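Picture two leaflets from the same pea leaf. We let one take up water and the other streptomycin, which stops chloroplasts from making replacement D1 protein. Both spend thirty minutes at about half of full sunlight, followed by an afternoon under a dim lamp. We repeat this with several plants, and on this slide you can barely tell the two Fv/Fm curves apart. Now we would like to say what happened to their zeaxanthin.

Expect the treated leaflet to hold on to more. Yes, the epoxidase is encoded in the nucleus, and yes, the fluorescence matches. Yet streptomycin seems to slow this enzyme indirectly, possibly because it responds to whether repair is running, however slight the damage.

That idea rests on little evidence, so test the slowdown yourselves. Freeze tissue from both treatments as the bright light ends and over the next four hours. Separate zeaxanthin, antheraxanthin and violaxanthin by HPLC and, using their initials, compute 100 × (Z + 0.5A)/(V + A + Z). If the curves start together and the treated one trails, you have evidence of slower epoxidation.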